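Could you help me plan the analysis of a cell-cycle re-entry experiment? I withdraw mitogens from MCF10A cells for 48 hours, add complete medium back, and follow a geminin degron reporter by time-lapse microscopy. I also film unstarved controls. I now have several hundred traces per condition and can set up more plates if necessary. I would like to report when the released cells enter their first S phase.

Plan on one more plate, because the reporter will probably call that first S phase early. Its rise marks APC/C-Cdh1 switching off. Your controls should start replicating at about that time, but expect roughly an hour's wait for detectable synthesis in the released cells.

First, obtain onset, t0, by fitting F(t) = a + b·t + c·max(0, t − t0) near each sustained upturn. Use this fit for both old and new movies.

Next, film both conditions again. While many cells are entering S phase, give a 10–15 minute EdU pulse, fix immediately, and link nuclei to traces.

Sort the cells into 20–30 minute bins by time since onset, ideally with over 50 in each. For each condition, read off d, the point from which median EdU stays above the reporter-low G1 level. Check that it is near zero in controls and holds up on repetition.

Finally, report t0 + d − release time as a population estimate. Until you have calibrated, use one hour for released cells only, and state that assumption, since its supporting evidence is limited.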